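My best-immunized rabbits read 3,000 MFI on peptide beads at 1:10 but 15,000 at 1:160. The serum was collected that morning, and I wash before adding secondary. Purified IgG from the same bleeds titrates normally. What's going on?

This is most likely complement interference. In fresh, concentrated serum, densely bound IgG activates complement, which deposits C4 and C3 fragments on the beads and blocks your secondary. They attach covalently, so washing doesn't remove them. Your best rabbits suffer most because they pack the most antibody onto each bead, while dilution or IgG purification removes the effect.

Two other causes are worth considering. IgM may compete for the peptide, particularly in early bleeds, and would also be lost on IgG purification. Alternatively, leftover IgG may be soaking up the secondary if washing is incomplete at 1:10. That is less likely if your purified IgG behaved normally at a matching concentration, roughly 1 mg/mL.

To separate these, titrate one affected serum from 1:10 to 1:10,240 in fourfold steps, untreated and with each of the following:

- Add EDTA to 10 mM final in the diluent before the serum meets the beads. Recovery at 1:10 points to complement.
- Heat an aliquot at 56°C for 30 minutes, then spin out aggregates. Recovery here supports the same explanation.
- Treat with 5 mM DTT for 30 minutes at 37°C. This also damages complement, so it only implicates IgM if EDTA fails.
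- Add two extra washes before the secondary. Improvement means carryover, so keep those washes.

If EDTA works, put it in the diluent for every sample and control, including preimmune sera. Don't rely on freezing to remove complement activity, and avoid comparing untreated fresh bleeds with stored ones. If nothing helps, use purified IgG or simply work at higher dilutions. Coupling less peptide can also reduce both crowding and complement activation.

For ranking the rabbits, you probably don't need 1:10 at all. Even 1:160 may still be suppressed or on the plateau, so start around 1:100, extend beyond 1:100,000 if necessary, and compare titers from the descending part of each curve.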